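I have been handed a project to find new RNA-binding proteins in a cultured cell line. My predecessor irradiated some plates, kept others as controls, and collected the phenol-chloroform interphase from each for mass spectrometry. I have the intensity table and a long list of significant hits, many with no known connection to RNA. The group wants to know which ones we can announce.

My first question is whether the control measures the right background. It does not, because a tube containing crosslinked complexes also retains more free protein. A protein that never touches RNA could therefore rise with UV every time. More replicates would repeat the bias, and more extractions would not eliminate it. For now, I have UV-enriched candidates.

What I need most is for both populations to share one tube. I will label them by SILAC, irradiate one, and mix equal amounts before extracting. I will precipitate with lithium chloride in isopropanol, since methanol also brings down free protein.

From irradiated and control intensities, I can then calculate bound over free as (CL − nCL)/(2 × nCL). I should distrust values below 1 and proteins present only in traces.

Before announcing anything, I need immunoblots of equal aliquots with and without RNase, taken before proteolysis. Digestion must strengthen the band at the normal mass. I will include nucleolin, β-tubulin and unirradiated material, and stain for RNA to confirm digestion. An unchanged band leaves the question open.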